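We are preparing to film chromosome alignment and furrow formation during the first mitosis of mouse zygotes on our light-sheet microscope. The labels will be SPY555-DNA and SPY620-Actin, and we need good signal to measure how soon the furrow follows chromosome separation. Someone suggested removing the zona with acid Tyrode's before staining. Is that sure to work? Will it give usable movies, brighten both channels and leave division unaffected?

Yes, the recipe below gives labeling good enough to follow first mitosis by light-sheet microscopy. The mix is also reported to label stripped mouse zygotes much more strongly than intact ones, so staining intact could lose you signal. How much you gain, and whether both channels share in it, remain open, and removal has not been shown to beat more dye or a longer incubation.

Safety needs your own check. Briefly stripped two-cell embryos aggregated in pairs usually reach the blastocyst stage, but that does not settle it for zygotes. I would arrange your first session as follows.

1. Allocate around ten siblings to removal and ten to remain intact. Reserve others as dye-free controls for both conditions.
2. Treat the removal groups briefly with acid Tyrode's (Sigma-Aldrich T1788) and rinse in KSOM without delay.
3. Label the two test groups at the same time, using 500 µl of KSOM with SPY555-DNA at 1:1,000 and SPY620-Actin at 1:2,000. Allow 1.5 hours at 37°C under 5% CO2. Skipping the oil overlay here reportedly improves consistency.
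4. Wash into imaging medium, which is KSOM with each dye at 1:1,500, and overlay with mineral oil.
5. Find exposures that keep the brighter group out of saturation and apply them to both. Values carried over from intact zygotes could be too high for stripped ones.
6. At a common cell-cycle stage, compare DNA and actin intensities individually after subtracting background.
7. Score mitotic timing and cleavage in all four groups. The dye-free pair shows what removal does by itself, apart from any effect of labeling or light.

If you see a clear gain in the signal you need and stripped embryos divide as well as intact ones, make removal your standard and base your exposures on zona-free zygotes. With any other outcome, film them intact.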